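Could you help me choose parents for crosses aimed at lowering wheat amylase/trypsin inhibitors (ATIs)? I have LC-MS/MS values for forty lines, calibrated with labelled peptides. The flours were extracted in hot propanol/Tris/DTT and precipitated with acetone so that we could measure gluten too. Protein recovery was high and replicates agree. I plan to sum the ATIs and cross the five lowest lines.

Remeasure with an ammonium bicarbonate extraction before choosing. Your preparation can miss substantial 0.19, 0.53 and WASI, the amylase/subtilisin inhibitor, while recovering several CM types about as well as bicarbonate. A line rich in dimeric inhibitors could therefore look like an excellent parent. High protein recovery, tight replicates and labelled peptides cannot exclude this, and one multiplier cannot repair it.

Experience differs among laboratories, so start by comparing both workflows in replicate on lines with contrasting profiles. If the gap appears, redo all forty.

For each, extract 50 mg twice at room temperature, using 0.5 mL of 50 mM ammonium bicarbonate (pH 7.8) for 30 minutes each time. Pool, vacuum-dry and dissolve in equal parts 1-propanol and Tris (pH 8.5). Add standards before reduction, alkylation, drying and overnight trypsin digestion.

Obtain 0.19 by subtracting moles of a 0.53-specific peptide from moles of shared peptides. Convert each ATI using mg/g = whole-extract nmol × kDa ÷ mg flour. Rank the sums, checking ATI per total protein so that you do not merely select low-protein parents.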